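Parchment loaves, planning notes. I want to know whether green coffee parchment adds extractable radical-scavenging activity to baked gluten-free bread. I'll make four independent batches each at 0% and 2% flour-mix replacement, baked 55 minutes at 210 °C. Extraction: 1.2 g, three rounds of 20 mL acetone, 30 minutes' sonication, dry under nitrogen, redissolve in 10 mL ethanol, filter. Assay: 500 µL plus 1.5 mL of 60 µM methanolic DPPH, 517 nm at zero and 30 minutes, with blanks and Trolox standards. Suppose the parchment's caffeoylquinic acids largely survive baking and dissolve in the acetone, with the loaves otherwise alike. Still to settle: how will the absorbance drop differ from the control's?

Caffeoylquinic acids carry a catechol group that readily reduces DPPH, so if they survive and extract, they should add to the bleaching caused by the bread's own phenolics and Maillard products. With otherwise similar loaves, that background should be about equal in both groups.

I want to check whether the amounts fit the assay. Each tube contains 90 nmol of DPPH, giving a starting absorbance of roughly 0.5, and receives extract from 60 mg of bread. Allowing for water in the loaf, that represents roughly 0.7 mg of parchment. For each milligram of caffeoylquinic acids per gram of parchment, I would add about 2 nmol, enough to consume roughly 4 to 8 nmol of DPPH and lower absorbance by a further 0.02 to 0.04. That is modest but measurable. The control would hide it by exhausting the reagent only at around 0.75 µmol Trolox equivalents per gram. Neat acetone recovers little of bread's polar or bound antioxidants, so I expect some headroom, and nearly complete bleaching would be obvious and fixed by dilution.

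I also wonder whether one artificial radical in solvent could suggest protection that the whole bread lacks. It could if I were claiming longer shelf life or a dietary benefit. The question here is extractable radical-scavenging activity, which is what this assay measures, so that limitation leaves the answer intact.

I expect the 2% parchment extracts to show a larger absorbance drop at 517 nm than the controls, with paler solutions and higher Trolox equivalents per gram. The size will depend on the parchment's phenolic content. I would take the zero value from DPPH plus ethanol so that rapid initial bleaching is counted, subtract the extract's own colour, and keep readings within the Trolox curve.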